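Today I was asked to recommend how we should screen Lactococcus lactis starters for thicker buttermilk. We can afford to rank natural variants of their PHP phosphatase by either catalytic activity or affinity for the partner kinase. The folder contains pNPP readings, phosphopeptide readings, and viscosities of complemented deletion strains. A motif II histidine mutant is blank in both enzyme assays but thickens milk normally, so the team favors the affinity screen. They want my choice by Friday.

Blank readings on artificial substrates can come from a PHP mutant that still dephosphorylates its kinase, even matching wild type at an endpoint. The thick milk may therefore reflect catalysis, and I could spend our budget ranking the wrong property.

Before choosing, I need this mutant and a motif III arginine-to-alanine mutant tested on autophosphorylated kinase. I'll request 5 µg of each protein in 50 µl, pH 8, with 1 mM manganese chloride, for two hours at 37°C, plus wild-type, EDTA, and enzyme-free tubes. From immunoblots I'll take phosphotyrosine over total kinase and divide by the enzyme-free value. Only a mutant remaining near one goes back into milk, with its folding and abundance checked.

If that milk stays thin, I'll recommend screening activity, measured on the kinase. If it thickens while the kinase remains hyperphosphorylated, affinity becomes a reasonable lead. The precedent is too slim to predict which we'll see, so Friday's recommendation will be to run this check before buying either screen.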